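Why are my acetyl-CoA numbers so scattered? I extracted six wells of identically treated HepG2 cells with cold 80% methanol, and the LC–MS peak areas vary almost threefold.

The likeliest cause is uneven harvesting, because acetyl-CoA turns over within seconds. First inject one pooled extract six times across a run. Tight areas implicate the preparation, while drift or scatter implicates stability or the LC–MS.

1. If quenching varies, handle one well at a time, aspirating completely and immediately adding −80 °C solvent on dry ice.
2. If extracts are degrading, keep them cold and mildly acidic, and inject the same day.
3. If ion suppression or adsorption varies, add labeled acetyl-CoA to the extraction solvent and use area ratios, which also corrects for later losses.
4. If cell numbers differ, as happens with clumpy HepG2, most metabolites will vary together. Normalize to pellet protein.

Should the CV stay above 20%, try 10% trichloroacetic acid extraction with solid-phase cleanup.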